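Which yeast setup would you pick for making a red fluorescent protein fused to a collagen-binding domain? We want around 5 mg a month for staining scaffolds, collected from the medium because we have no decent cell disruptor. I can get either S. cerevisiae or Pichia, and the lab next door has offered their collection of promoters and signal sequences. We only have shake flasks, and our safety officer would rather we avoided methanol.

I'd pick Pichia with the constitutive GAP promoter. It needs no methanol, grows densely in flasks and releases few proteins of its own, so 5 mg a month is realistic from a liter or two.

1. Use a monomeric protein such as mCherry, joined to the binding domain by a flexible linker, with a His tag. Check the domain for N-glycosylation sites that could interfere with binding.
2. Borrow the standard alpha-factor leader, the Ost1 signal alone and the Ost1/alpha-pro hybrid. An Ost1 design is my bet, because that signal sends proteins into the ER before they fold. Rankings vary between labs and proteins, even fluorescent ones, so compare all three with your fusion.
3. Integrate each construct and screen about a dozen clones for supernatant fluorescence against an untransformed control.
4. Grow the best in rich medium with 2% glucose and 100 mM phosphate at pH 6 to 6.5. Use baffled flasks no more than a fifth full, at 25 to 28 °C for two to three days, feeding glucose daily.
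5. Adjust the supernatant to pH 7.5, clear any precipitate and purify on nickel resin. Dialyze first if capture is poor.

Check a gel and test collagen binding early, because a clipped fusion still glows red. An oversized band can mean uncleaved pro region, which Ost1 alone avoids. If you see clipping, harvest sooner, shorten the linker or use a protease-deficient strain. I'd choose S. cerevisiae only if you needed to screen many variants quickly, accepting lower yields.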